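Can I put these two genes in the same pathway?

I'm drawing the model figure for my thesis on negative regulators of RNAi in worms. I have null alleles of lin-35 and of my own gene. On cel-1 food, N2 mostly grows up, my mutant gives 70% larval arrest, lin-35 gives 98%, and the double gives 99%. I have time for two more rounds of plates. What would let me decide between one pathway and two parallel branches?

You can't decide yet, because lin-35 leaves no room for an increase. Spend round one feeding it 100%, 85%, 75%, 67% and 50% cel-1 culture, made up with density-matched vector bacteria. Arrest can almost vanish by two-thirds strength, so serial halving could miss your window. That steepness is thinly documented, which makes the pilot necessary.

In round two, put both singles and the double on the strongest mix leaving about 5–20% of lin-35 arrested, alongside vector controls. With null alleles, enhancement clearly beyond both singles supports separate branches. Near-zero arrest everywhere tells you nothing about pathways.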